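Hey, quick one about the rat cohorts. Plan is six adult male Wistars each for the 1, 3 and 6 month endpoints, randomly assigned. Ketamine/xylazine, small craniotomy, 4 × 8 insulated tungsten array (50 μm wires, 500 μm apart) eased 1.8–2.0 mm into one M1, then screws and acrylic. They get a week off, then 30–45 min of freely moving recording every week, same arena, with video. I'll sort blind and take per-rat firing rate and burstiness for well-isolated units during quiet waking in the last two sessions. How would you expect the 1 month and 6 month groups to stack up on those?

Let's start with what a wire picks up: spikes from neurons within roughly 100 μm of its tip. Over months, scarring, local cell loss and tungsten corrosion shrink those spikes relative to the noise. Missed spikes lower apparent rate and burstiness, merged units add short intervals, and sorting favours active cells. So even with unchanged physiology, we'd expect fewer units at six months. Keeping only well-isolated units well above threshold should make that mainly a loss of yield, though some rats may give us none.

Could the wires kill enough inhibitory neurons to change the circuit? We'd need substantial, preferential loss. Our wires occupy under 1% of the array's footprint, damage is concentrated near each track and affects excitatory cells too, and surviving neurons draw inhibition from well beyond that zone. Much of the injury has also happened by one month, so both groups share it. Progressive disinhibition is unlikely to drive this comparison.

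What else could look like bursting? Wistars can develop spike-wave discharges at roughly 7–11 Hz as they age, and on video these pass for quiet waking. Our late group will be five months older, so this could mimic an implant effect. If episodes occupy a few percent of immobile time, a reasonable rough guess at this age, they should barely move our averages. A heavily affected rat could stand out, though, so we should exclude epochs with that rhythm in the field potential or population spiking. If it explains any extra burstiness, the excess will disappear with those epochs.

We should expect broadly similar per-rat firing rates and burstiness at one and six months, with most units firing at roughly a few spikes per second. The clearer difference should be fewer, smaller units at six months, so we'd report yield and amplitude alongside, remembering that the similarity applies to the neurons we can still record.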